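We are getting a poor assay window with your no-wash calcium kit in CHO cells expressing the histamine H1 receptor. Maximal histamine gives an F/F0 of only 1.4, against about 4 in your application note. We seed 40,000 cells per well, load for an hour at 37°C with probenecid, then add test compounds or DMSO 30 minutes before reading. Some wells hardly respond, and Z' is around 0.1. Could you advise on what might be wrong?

The first thing I would check is the compound or DMSO addition. It can dislodge or stress cells and raise resting calcium, giving both a small window and nearly silent wells. Inspect those wells and compare raw fluorescence before and after that step.

1. If the baseline jumps or bare patches appear, keep final DMSO at or below 0.5%, predilute in buffer, and dispense slowly, clear of the monolayer. Use fresh tips, since histamine carryover desensitises H1.
2. If the baseline is already high, suspect crowding or loading stress. Your density suits 96 wells, but use 10,000 to 15,000 for 384. Try loading for 30 minutes at 37°C, then 30 at room temperature, with fresh 2.5 mM probenecid. Check for pH 7.4, as probenecid stocks are often alkaline.
3. If the baseline is normal, you may be missing the peak. Add fresh histamine inside the reader and read every second.

On one plate, compare no pre-addition, buffer alone and your usual DMSO under both loading conditions. Challenge with 10 μM histamine, or 1 to 5 μM ionomycin in parallel wells.

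Strong ionomycin responses with consistently weak histamine responses suggest receptor loss, so thaw an early passage under selection. If both stay weak, try fresh dye and send us the raw traces, reader settings and lot number. Aim for Z' above 0.5 before screening.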